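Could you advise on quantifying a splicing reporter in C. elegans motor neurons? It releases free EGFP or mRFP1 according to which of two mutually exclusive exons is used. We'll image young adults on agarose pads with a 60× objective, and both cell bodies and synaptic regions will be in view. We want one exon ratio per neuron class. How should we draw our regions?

Asking for one number per class assumes that a long cell reads the same from end to end. If it doesn't, a pooled value depends on how much of each part you include.

In larval fly motor neurons, such reporters favour the dominant exon more in terminals than in somata. That rests on one gene and is unexplained, so in worms it is only a suspicion. If it holds, classes contributing more synaptic area will seem more biased.

Draw somatic and synaptic regions separately, and compare classes only within one kind. Make a second strain with the fluorophores swapped. In each compartment, take the geometric mean of the two strains' exon B:A signal ratios to cancel unequal colour detection. Then test for a shift in either direction. An exon-linked one should favour the same exon in both strains, and a colour artifact the same colour.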